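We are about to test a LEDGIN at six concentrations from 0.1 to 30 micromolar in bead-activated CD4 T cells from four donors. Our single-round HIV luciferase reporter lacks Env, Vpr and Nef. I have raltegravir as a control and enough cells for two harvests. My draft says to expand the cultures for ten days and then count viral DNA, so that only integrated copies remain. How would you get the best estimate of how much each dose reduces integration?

Move your main harvest to about day 3. Even with those genes deleted, cells expressing the reporter appear to be outgrown. Vehicle cultures then lose proviruses while LEDGIN-silenced ones persist, which can erase or reverse the dose-response within a week. No assay on day 10 DNA can undo that.

1. Run vehicle and both drugs at matched multiples of their IC50s. Raltegravir shows the effect of reduced integration alone, although high doses can also leave quiet, stable proviruses.
2. On day 3, use nested Alu-LTR qPCR normalized to a single-copy gene, since total DNA still includes unintegrated forms. Fit treated copies divided by vehicle copies.
3. Spend your second harvest on the same cultures around day 7. Calculate retention, R, as day 7 copies divided by day 3 copies.
4. Calculate R(dose)/R(vehicle), the factor by which the late harvest inflates residual integration. If it increases with dose, report late counts as persisting proviruses.

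The evidence comes from few donors and outgrowth has not been shown directly, so examine retention in each of your four separately.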